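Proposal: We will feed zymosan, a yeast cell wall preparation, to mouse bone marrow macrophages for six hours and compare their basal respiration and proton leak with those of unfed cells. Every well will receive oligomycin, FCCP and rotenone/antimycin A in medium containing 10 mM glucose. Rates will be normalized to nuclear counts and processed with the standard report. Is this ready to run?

Review: The report takes its background from the end of the run and applies it to the beginning. That works only if the intervening treatments leave the background alone. If they shift it, the earlier readings are corrected for something that was not there at the time.

Here the background is the oxygen consumption left after rotenone/antimycin A, and FCCP intervenes. In human macrophages heavily infected with mycobacteria, this sequence can push the final rate above baseline, probably through an oxidative burst, so that basal respiration and leak come out negative. For zymosan this is only a suspicion, but even a modest rise would make feeding seem to depress the mitochondria.

Please run a pilot first, because those two parameters may need a background from wells that never receive FCCP. Split both fed and unfed cells into two arms of at least six wells on one plate. Give one arm your sequence, and give the other vehicle in place of FCCP on the same schedule. The traces should match until the second injection. If the final rates also match, proceed as proposed. If the FCCP arm finishes higher, average the post-inhibitor minima of each condition's vehicle wells, and subtract that from its last baseline reading and its oligomycin minimum.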